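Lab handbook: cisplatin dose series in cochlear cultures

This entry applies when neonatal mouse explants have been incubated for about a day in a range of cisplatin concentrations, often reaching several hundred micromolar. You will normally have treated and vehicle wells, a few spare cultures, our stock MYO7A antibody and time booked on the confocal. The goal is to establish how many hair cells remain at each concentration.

1. Add phalloidin, a nuclear dye and anti-cleaved caspase-3 to the MYO7A stain. After 24 hours at 500 μM, intact hair cells can have barely detectable MYO7A, probably because protein synthesis is inhibited. Used alone, that antibody makes preserved rows look destroyed.

2. Record a cell as present whenever a bundle or cuticular plate overlies an intact nucleus. Never require MYO7A, since doing so can reverse your conclusion at the top dose.

3. Log gaps as missing, and fragmented or caspase-positive cells as dying. Dimness cannot decide this, because it occurs both in preserved cells and before death.

4. Inspect each stack from the side, as apoptotic supporting cells can lie directly under intact hair cells.

5. Express counts per 100 μm in matched regions, listing MYO7A intensity separately so that readers can distinguish fading from loss.

6. Move spare treated cultures to drug-free medium for 24 hours. Nearly restored staining with unchanged structural counts confirms temporary marker loss. Evidence beyond that first day is lacking, so culture longer before claiming lasting survival.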